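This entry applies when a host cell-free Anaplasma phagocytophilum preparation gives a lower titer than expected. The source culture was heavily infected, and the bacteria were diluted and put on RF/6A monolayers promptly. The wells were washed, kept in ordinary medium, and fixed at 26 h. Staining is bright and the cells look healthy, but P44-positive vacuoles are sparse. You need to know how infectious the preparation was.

Suspect the assay first. Vacuoles begin emptying at about 18 h and seed secondary ones, so counts at 26 h can be about fourfold low. Repeat with fresh bacteria instead of scaling up the old figure. Add chloramphenicol to 105 µM (34 µg/ml) at 16 h to block release, leave it on, and fix at 24 to 26 h. Each full, perinuclear vacuole then represents one infectious unit. The timing comes from one strain, so for others, test hourly supernatants on fresh cells and treat two hours before infectivity appears.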